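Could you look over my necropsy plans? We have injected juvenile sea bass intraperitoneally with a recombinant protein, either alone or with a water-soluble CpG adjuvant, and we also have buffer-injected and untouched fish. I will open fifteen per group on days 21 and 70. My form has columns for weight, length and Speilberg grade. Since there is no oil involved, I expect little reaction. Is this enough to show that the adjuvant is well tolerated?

Your form needs more columns. Speilberg grades ignore pigment below 5, yet oil-free vaccines can pigment trout without producing adhesions. That evidence is limited, so check your bass against both controls on each date. Rate pigment and adhesions separately (0 none, 1 single, 2 moderate, 3 extensive), inspecting the fat under the needle site. All these scores miss fluid and fibrin, so record distension before opening and free fluid afterwards. Finally, stain injection-site, anterior kidney, spleen, liver and heart sections with martius scarlet blue for fibrin, including those from normal-looking fish.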